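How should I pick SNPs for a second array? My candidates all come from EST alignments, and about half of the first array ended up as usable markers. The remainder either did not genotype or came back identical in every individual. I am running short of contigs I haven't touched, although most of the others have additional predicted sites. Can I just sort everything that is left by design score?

A few erroneous reads, or one rare haplotype, can create several predicted SNPs in the same alignment. Once one proves monomorphic, the others become suspect. An assay that does not genotype has probably met an intron or variant under an oligo, which says little about sites elsewhere. Design scores miss this distinction, so sort by contig history first.

1. Mark each earlier result as failed, monomorphic, polymorphic or probably paralogous. Suspect paralogy when observed heterozygosity exceeds about 0.9.

2. Draw first on untouched and failed contigs, treating them as equals and keeping clear of the failed oligo sites.

3. Put monomorphic contigs at the bottom, even with excellent scores. This ordering matters most, because retrying a failed contig returns roughly 1.5 times as many markers per assay. For indispensable genes in the monomorphic group, allow about three assays per marker instead of two.

4. Within each group, favour sites with more than two minor-allele reads, preferably from separate individuals. This cutoff is reasonable but unvalidated, and it tilts the panel towards common alleles. Apply the same standard to anything you pick by hand.

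5. Forecast from your first run. In your case, expect about half of comparable assays on untouched or failed contigs to give markers, against about a third on monomorphic contigs.

6. After a pilot or the full run, calculate assay success and the polymorphic fraction of successful assays for each group, with binomial confidence intervals. Multiply the two rates to get yield, and update your priorities.

Do that last check, because the evidence is narrow and the mechanism is inferred. Failures may repeat more often if your species has short exons or very dense polymorphism. Likewise, if you typed few individuals, or a population distant from the one sequenced, your monomorphic contigs may deserve a higher rank.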